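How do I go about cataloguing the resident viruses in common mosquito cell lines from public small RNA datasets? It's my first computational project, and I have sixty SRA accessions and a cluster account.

Assemble the nonhost reads, identify the contigs, then map reads back as evidence. Start with one Aag2 library, which will usually contain cell fusing agent virus, before running all sixty as a job array.

- Download with SRA Toolkit, recording cell line, laboratory and deliberate infections.
- Trim with cutadapt, checking each study's adapter and keeping 18 to 35 nt.
- Remove host reads with Bowtie, saving them because integrated viral fragments can hide infections.
- Assemble with Velvet (k-mers 15 to 21), then search with BLASTn and DIAMOND.
- Tabulate coverage, reads per million, length and strand for each virus in each stock.

Broad coverage by 21 nt reads on both strands suggests replication, while patchy antisense piRNAs suggest integrated fragments. C6/36 lacks functional Dicer-2, so don't require that 21 nt peak there.

Record negatives as "undetermined; no viral small RNAs detected". A stock can carry densovirus without yielding any, so settling its status takes PCR or RT-PCR.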